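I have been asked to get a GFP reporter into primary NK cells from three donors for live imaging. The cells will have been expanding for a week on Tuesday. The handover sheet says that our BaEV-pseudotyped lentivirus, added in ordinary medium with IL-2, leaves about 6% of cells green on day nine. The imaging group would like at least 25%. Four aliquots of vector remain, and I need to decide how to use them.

Extra vector would buy little, because ordinary medium, at about 0.8 centipoise (cP), is too thin for efficient transduction. I will add methylcellulose to a measured final viscosity of 3 cP, incubate for 24 hours and wash. That should give roughly five to eight times the transduction without noticeable toxicity. Going thicker would lose some of the gain. The effect seems to need an envelope with plentiful receptors, which BaEV has on NK cells. I can skip commercial enhancers, which are weaker and add nothing on top. The evidence is limited, so each donor gets an unthickened control.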